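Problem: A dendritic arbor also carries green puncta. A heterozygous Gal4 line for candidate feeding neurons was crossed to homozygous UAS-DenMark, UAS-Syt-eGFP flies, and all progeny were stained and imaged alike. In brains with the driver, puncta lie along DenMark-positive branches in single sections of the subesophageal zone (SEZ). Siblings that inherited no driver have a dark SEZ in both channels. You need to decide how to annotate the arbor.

Solution: Annotate it as probably having both input and output sites. Green SEZ puncta are suspect when the reporter stock produces them by itself, apparently without Gal4, because this can make a dendrite look mixed. Here the siblings carry the same reporter, went through the same processing and show nothing in that region. They already provide the necessary control, and they show that your signal depends on the driver. Score the puncta on the labeled branches as usual, and write that the labeling suggests a dendritic arbor with local output.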